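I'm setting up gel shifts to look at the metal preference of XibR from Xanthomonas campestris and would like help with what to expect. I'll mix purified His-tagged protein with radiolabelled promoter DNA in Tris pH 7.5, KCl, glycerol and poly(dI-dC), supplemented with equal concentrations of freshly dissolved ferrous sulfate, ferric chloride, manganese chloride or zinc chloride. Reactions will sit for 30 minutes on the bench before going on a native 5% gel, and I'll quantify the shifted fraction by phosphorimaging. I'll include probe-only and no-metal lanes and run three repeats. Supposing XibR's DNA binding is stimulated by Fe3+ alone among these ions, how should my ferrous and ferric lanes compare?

Expect both iron lanes to show more shifted probe than the no-metal lane, quite possibly to a similar extent, even if XibR responds only to Fe3+. Manganese and zinc should stay near the no-metal level. As designed, the assay cannot reliably distinguish the two oxidation states.

The reason is that ferrous iron will not stay ferrous in your reactions. In air-saturated buffer at pH 7.5, it oxidises with a half-life of roughly minutes to tens of minutes, depending on the buffer and temperature. Your mixture contains no reductant, so a substantial share, perhaps most, will become Fe3+ during the 30-minute incubation. Oxidation can continue during loading and in the usual alkaline gel buffer. Dissolving the salt freshly only ensures that you start with Fe2+. If the iron is in excess over XibR, even partial conversion could give the full response.

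Nor would the relative intensities settle the matter. Ferric chloride hydrolyses and precipitates rapidly at this pH, whereas gradual oxidation supplies fresh Fe3+ in the presence of the protein. The ferrous lane could therefore be somewhat weaker, equal or even stronger. Three repeats would reproduce the same chemistry and could leave you convinced that XibR accepts both forms.

To make the comparison meaningful, prepare the ferrous stock in deoxygenated dilute acid, assemble the reactions anaerobically in deoxygenated buffer, and keep oxygen out of loading and electrophoresis as far as possible. A more convenient alternative is to add about 1 mM fresh ascorbate to the ferrous reactions, with a matching no-metal control. Keep it out of the ferric reactions, and check that the probe stays intact, since iron and ascorbate in air can cleave DNA. Use ferrozine on parallel mixtures to confirm how much Fe2+ remains after 30 minutes.

If XibR is truly ferric-specific, the protected ferrous lane should fall towards the no-metal level while the ferric lane stays strongly shifted.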